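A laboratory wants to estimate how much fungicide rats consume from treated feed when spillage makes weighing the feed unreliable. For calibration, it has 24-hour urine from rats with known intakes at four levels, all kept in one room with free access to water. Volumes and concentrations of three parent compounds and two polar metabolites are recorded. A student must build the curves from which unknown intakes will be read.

**Should the curves use concentration or amount excreted?**

Start with concentration. Shared housing and full-day collection probably remove much of the dilution already, while urine left on the cage makes volume inexact. Lipophilic parents may hardly respond to flow. Multiplying by volume can therefore worsen most of the curves, and the intake estimates with them.

**A polar metabolite gives a mediocre R². Will conversion rescue its predictions?**

It probably will not. Expect a few hundredths of R² at best, and possibly a loss, because differences in absorption, metabolism and assay recovery remain. That expectation rests on limited rat evidence, so test each analyte.

**How should the student decide?**

First check whether volume shifts with intake, which would make conversion alter the signal. Using detected values, subtract group means from log concentration and log volume, then regress the concentration residuals on the volume residuals. Conversion reduces log-scale scatter only if the slope is below −0.5. Fit both curves in the same rats, bootstrap rats within intake groups, and switch only for a convincing R² gain.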